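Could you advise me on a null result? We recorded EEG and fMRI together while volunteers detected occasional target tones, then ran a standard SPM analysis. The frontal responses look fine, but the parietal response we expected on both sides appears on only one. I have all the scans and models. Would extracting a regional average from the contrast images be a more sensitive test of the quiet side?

Images acquired with EEG equipment in place can have local dark patches, probably from the cables. SPM excludes voxels that fail to exceed 80% of the global mean in even one volume, and exclusion in one volunteer carries through to the group. Your contrast images may thus lack the very voxels you want to average.

Begin by displaying each volunteer's mask and the group mask over the anatomy. Measure how much of the quiet region they include, and see whether gaps match dim areas in the mean functional images. If both coverage and brightness are normal, go ahead with your average.

If the cortex is excluded but has signal, average the volunteers' normalised, smoothed means (M) into a grand mean (G). Multiply each volunteer's smoothed volumes by G / M, protecting against tiny denominators, and rerun both model levels. Should gaps persist, use a lower intensity threshold with an explicit brain mask.

Rescaling is little tested, so check whether the estimates track attenuation, 1 − M / G. It also leaves temporal signal-to-noise ratio unchanged, so compare that across sides before testing asymmetry.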